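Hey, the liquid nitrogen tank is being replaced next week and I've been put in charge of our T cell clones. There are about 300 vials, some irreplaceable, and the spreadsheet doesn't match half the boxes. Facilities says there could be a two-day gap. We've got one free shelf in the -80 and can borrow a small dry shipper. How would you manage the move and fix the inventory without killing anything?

I'd borrow space in another lab's nitrogen tank and move the racks intact. Failing that, put the irreplaceable vials in the dry shipper and the rest at -80. Two days there is usually tolerated, with some loss of viability.

1. This week, ask whether the old tank can stay filled until the new one is ready. Thaw and expand any clone down to its last vial or two, if you have feeders available.
2. Check the shipper's capacity and hold time, charge it for 24 hours, and confirm that the -80 alarm reaches someone.
3. Locate the precious clones first and split each between two locations.
4. Number the boxes and move them one at a time on dry ice, to the back of the shelf. Wear a face shield and cryogloves in a ventilated room, since submerged vials can burst. A day in vapor phase beforehand reduces that risk.
5. As you go, keep each box buried in dry ice while one person reads labels and another records positions. Photograph everything, reconcile the spreadsheet at your desk, and keep mystery vials.
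6. Reload once the new tank holds its level and temperature, then test thaw a replaceable vial.

Arrange a nitrogen top-up for the shipper in case installation slips. If the gap approaches a week, find tank space for everything.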